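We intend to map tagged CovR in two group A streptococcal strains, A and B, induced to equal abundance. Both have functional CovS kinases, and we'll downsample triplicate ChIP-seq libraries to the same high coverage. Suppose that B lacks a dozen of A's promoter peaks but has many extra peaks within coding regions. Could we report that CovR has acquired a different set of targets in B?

Uneven sequencing depth wouldn't explain it, given your downsampling. But a protein that changes its preferences when chemically modified can produce two maps from one set of potential sites. All it takes is a different balance between its forms, which an ordinary blot won't reveal.

CovR phosphorylation can differ around fivefold between strains with functional kinases, and weaker promoter peaks with more peaks elsewhere is a pattern that low phosphorylation can produce. You might be overlooking shared promoters in B and shared coding-region sites in A. Other groups' results are mixed, so that explanation needs testing too.

Matched abundance wouldn't justify your claim, and B's extra peaks wouldn't show greater activity. Run both strains at a low dose and a fourfold higher one, with Phos-tag measurements at each. Compare enrichment one site at a time, promoters apart from the rest. If B is less phosphorylated and its promoter peaks emerge with induction, that would favour an activity difference. Whether extra induction can reveal the coding-region sites in A is untested, so also map CovR in a kinase-deficient derivative of the more phosphorylated strain, and see which sites come and go before calling any specific.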